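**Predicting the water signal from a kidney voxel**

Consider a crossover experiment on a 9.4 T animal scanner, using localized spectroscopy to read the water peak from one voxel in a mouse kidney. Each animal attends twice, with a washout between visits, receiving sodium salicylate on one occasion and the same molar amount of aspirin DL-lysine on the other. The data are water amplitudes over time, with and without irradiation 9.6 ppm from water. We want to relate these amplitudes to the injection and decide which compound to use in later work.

Begin with exchange. Salicylate at concentration C supplies one phenolic proton per molecule, against about 111 M of water protons. For exchange rate k, saturation efficiency α and saturation time t, a small effect is approximately

ΔST ≈ (C/111 M) × αk × T1 × (1 − exp(−t/T1)).

At fixed settings, pH and relaxation, contrast thus follows local salicylate concentration.

Next, write C = D × d × f, where D is the molar dose, d is the kidney concentration of drug per unit dose, and f is the fraction present as salicylate. For sodium salicylate, f = 1. Equal doses then give

ΔST(aspirin)/ΔST(salicylate) ≈ f × d(aspirin)/d(salicylate).

It is tempting to cancel the two d terms and conclude that aspirin can at best draw level. However, different molecules need not distribute alike. Meanwhile, esterases act within minutes, so f approaches one well before the peak at 30–40 minutes. What remains is the delivery ratio, which can exceed one. In mouse kidneys, aspirin may give a faster rise and around threefold more contrast.

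The comparison must therefore be made in the animal.

1. Prepare each agent freshly at 300 mM in sterile water, and randomize their order. Establish that the aspirin dose, roughly 240 mg/kg, is tolerated.
2. Map B0, then record the unsaturated amplitude M0 and baseline saturated amplitudes Mz at ±9.6 ppm. Apply 6 µT for 3 seconds in each 10-second repetition.
3. Administer 100 µL intravenously and interleave the offsets for 60–70 minutes.
4. Form ST = 1 − Mz(+9.6 ppm)/M0, and subtract that visit's mean baseline to obtain ΔST.
5. Smooth across about 20 acquisitions, or fewer if the rise distorts, and compare peaks within each mouse.

The derivation allows an advantage without proving its size or cause. The threefold figure is tentative, so let the paired curves decide, and measure T1 to check that it really cancels.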